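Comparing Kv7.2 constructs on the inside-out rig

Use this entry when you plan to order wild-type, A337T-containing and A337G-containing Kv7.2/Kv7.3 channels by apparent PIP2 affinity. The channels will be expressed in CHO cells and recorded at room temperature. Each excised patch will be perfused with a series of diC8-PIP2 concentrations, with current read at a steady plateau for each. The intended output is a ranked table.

These variants cause confusion when affinity is inferred from the speed of whole-cell current loss, because they decay slowly yet need more PIP2. Here you set the lipid concentration and read a settled current, so response speed does not enter the ranking. Standard concentration-response analysis applies.

1. Let current run down after excision, so that native PIP2 contributes as little as possible.
2. Use the same test voltage for every construct, because voltage also affects opening.
3. Cover concentrations from little activation through saturation, since the midpoint depends on a well-defined maximum. If a curve does not level off, give its midpoint as a lower bound.
4. Repeat a reference concentration at the end to detect drift in the patch.
5. Subtract leak and fit I = Imax × C^h / (EC50^h + C^h), where C is concentration and h is the Hill coefficient. Fit patches individually, because they contain different numbers of channels.
6. Compare EC50 values with their confidence intervals. Call the result apparent affinity, since it reflects gating as well as binding, and rank the construct with the lowest EC50 highest.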